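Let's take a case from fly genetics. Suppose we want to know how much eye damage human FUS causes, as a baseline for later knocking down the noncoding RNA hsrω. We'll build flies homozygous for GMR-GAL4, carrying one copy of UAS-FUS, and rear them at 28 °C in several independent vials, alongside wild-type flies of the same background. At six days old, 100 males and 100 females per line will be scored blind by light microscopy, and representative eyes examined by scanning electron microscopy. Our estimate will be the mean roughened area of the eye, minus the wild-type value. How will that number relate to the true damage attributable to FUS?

Let's follow the roughness from its source. GMR drives GAL4 production in the developing eye, behind the morphogenetic furrow. Some of that GAL4 binds UAS and makes FUS, which damages the cells. But GAL4 also accumulates in those cells, and at high levels it disrupts ommatidial development and causes cell death by itself. So we have two routes into the same rough eye.

How big is the second route? With one driver copy at a cooler temperature, it is often slight. We have two copies at 28 °C, conditions under which GMR-GAL4 alone typically gives a plainly rough eye. We should expect it to contribute substantially.

Next, the damaged tissue becomes an adult eye and we score its area. Neither light nor electron microscopy tells us which protein roughened a given patch. There is also a ceiling: once a patch is rough, further FUS damage adds no area, so increasing severity gets left out of our number. That matters if the driver already roughens much of the eye, and it means the two contributions need not add neatly.

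Finally, we subtract wild type. Those flies have no GAL4, so we remove only the near-zero background roughness, and all the driver's damage stays in the result under the name of FUS.

Our number will therefore overestimate the roughened area attributable to FUS, probably substantially, because it measures driver and FUS together. We should compare against homozygous GMR-GAL4 flies reared alongside at 28 °C, ideally carrying one innocuous UAS transgene such as UAS-GFP. If those eyes are already largely rough, we should use one driver copy or a lower temperature, and grade severity too. For the later hsrω knockdown, we also need driver-plus-knockdown flies without FUS, since a change in GAL4 toxicity could otherwise pass for a change in FUS toxicity.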